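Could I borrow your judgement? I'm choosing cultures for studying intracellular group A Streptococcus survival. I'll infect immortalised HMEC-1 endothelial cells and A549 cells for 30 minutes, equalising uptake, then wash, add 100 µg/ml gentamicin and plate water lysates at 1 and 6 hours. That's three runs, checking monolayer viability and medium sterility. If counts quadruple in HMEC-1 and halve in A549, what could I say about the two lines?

Gentamicin is meant to act only outside cells, but some enters by pinocytosis, and streptolysin O pores may admit more. At 100 µg/ml for several hours, it could contribute to a modest fall in A549. It cannot create a fourfold rise in HMEC-1, however. To explain the whole eightfold divergence, it would have to suppress intracellular bacteria strongly in A549 while largely sparing them in HMEC-1. That is possible, but not the likeliest reading with viable monolayers in both. Sterile medium also argues against extracellular growth as the source of the rise.

Washing and water lysis have side effects too. Washing can remove damaged, heavily infected cells, but the monolayer checks make a large loss unlikely. Water does little harm to thick-walled streptococci during brief handling, although incomplete lysis and intact chains make colony counts underestimate bacterial numbers. Comparing each line with its own 1-hour count cancels any steady recovery difference, and recovery would have to shift severalfold over five hours to erase this contrast.

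Immortalisation may have altered the defences of HMEC-1, just as tumour origin may have altered those of A549. That would matter for a claim about normal endothelium or epithelium, but it cannot invalidate a comparison of the lines themselves, which are the cultures being chosen.

The result would support saying that, for this strain and these conditions, HMEC-1 permits net intracellular multiplication between 1 and 6 hours, whereas A549 shows a net decline, an approximately eightfold difference in fold change. HMEC-1 would be the reasonable permissive model and A549 the comparatively restrictive one. The counts would not identify the mechanism or show that all the loss in A549 is host-mediated killing. A lower maintenance dose of gentamicin would test that point, and primary cells would be needed only to extend the conclusion to normal tissue.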